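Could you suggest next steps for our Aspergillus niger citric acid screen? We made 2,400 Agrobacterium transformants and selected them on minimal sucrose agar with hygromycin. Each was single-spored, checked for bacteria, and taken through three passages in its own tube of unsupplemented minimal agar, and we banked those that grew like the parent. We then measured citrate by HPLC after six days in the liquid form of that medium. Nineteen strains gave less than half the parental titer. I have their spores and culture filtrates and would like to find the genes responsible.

You can go straight to confirming the phenotypes and mapping the insertions.

Low producers sometimes turn out to be auxotrophs when colonies go directly from selection plates to rich medium. Untransformed hyphae and bacteria may feed them during selection, and a screen that depends on growth then collects them as hits. Your strains, however, were purified and grew normally through three passages alone on the unsupplemented medium you used for screening. They have already shown that they can feed themselves, so a nutrient rescue panel is unnecessary.

1. Repeat the assay for all nineteen strains with at least three independent cultures each. Use equal spore numbers, randomize flask positions, and include the parent in every run. Prepare one batch of medium, because citrate output is sensitive to trace manganese.
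2. Record citrate, dry weight, residual sugar and pH at several times. Compare titer and yield per gram of biomass, as you would for any production mutant, and distinguish delayed production from a lower final yield.
3. Determine T-DNA copy number in the reproducible hits by Southern blot or quantitative PCR. Start with strains carrying a single insertion.
4. Locate the insertions by TAIL-PCR or genome sequencing. Verify both junctions, since integration can delete or rearrange nearby DNA.
5. Rank candidates by effect size and reproducibility, giving priority to loci hit in independent transformants. Where an insertion lies between genes, measure expression of both neighbors.
6. Restore an intact copy of each leading candidate to its mutant, or delete the gene independently in the parent. Measure citrate in several resulting strains under the original conditions.

Give the last step the most care, because transformation can introduce changes unrelated to the mapped insertion. Call a gene causal when complementation restores production or a fresh deletion reproduces the loss.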